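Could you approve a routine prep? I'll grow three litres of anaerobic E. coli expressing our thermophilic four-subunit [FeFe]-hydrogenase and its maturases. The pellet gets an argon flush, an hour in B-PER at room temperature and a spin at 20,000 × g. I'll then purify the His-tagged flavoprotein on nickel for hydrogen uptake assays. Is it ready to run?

Your plan relies on a general-purpose extraction to preserve an elaborate enzyme. Such methods can release protein efficiently without keeping it functional, and a tag binds either way. Your column could therefore look fine after B-PER while your assays badly understate what the cells made.

For this enzyme, expect a penalty of around 40-fold or more compared with sonication in supplemented buffer. We don't know why, so please change both things before running it. Use 30 mL of binding buffer with 1 mM dithiothreitol and 2 mM flavin mononucleotide. Sonicate in ice water at about 20% amplitude, 5 seconds on and 5 off, until released protein plateaus. Aeration is manageable without a sealed vessel: saturate the buffers with nitrogen, submerge the tip and keep argon flowing over the sample.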